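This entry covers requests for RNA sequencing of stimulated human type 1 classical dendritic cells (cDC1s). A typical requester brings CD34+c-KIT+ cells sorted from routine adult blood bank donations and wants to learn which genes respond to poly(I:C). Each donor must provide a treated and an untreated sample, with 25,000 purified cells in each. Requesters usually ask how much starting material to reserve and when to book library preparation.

1. Omit pre-expansion, because non-mobilized progenitors may not proliferate in cytokines alone, leaving too few cells for libraries.
2. Seed 2,250 human bone marrow mesenchymal stromal cells (16 Gy) with 750 OP9-hDLL1 cells (30 Gy) per round-bottom 96-well. This choice matters most, giving approximately 100-fold growth, ten times the OP9/OP9-hDLL1 yield, and proportionally more cDC1-like cells.
3. Wash after 24 hours to remove unattached feeders, then add 1,000 progenitors in IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol.
4. Include 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Refresh half weekly to replenish them.
5. Sort XCR1+CLEC9A+ cells at days 14–21 before stimulation, since cDC2-like and CD141+ monocytic cells would contaminate the transcriptome.
6. Pilot this alongside OP9/OP9-hDLL1 before booking, because the evidence is slim and not every laboratory sees the same benefit.
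7. Reserve 50,000 ÷ (pilot gated yield per progenitor × sort recovery) progenitors per donor, because total growth overstates the usable supply.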